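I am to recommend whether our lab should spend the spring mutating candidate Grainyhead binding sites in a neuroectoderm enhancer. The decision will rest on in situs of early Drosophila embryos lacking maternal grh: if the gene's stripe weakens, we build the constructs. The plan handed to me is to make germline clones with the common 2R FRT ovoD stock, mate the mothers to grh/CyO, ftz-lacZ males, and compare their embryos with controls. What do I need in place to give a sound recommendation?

I should make these clones over FRT42D GFP and pick the embryos by hand. The common 2R FRT ovoD chromosome is zygotically lethal over grh alleles, so the plan as written would give me no mothers, and no evidence for or against the constructs.

Before building stocks, I can confirm this with our own flies. I'll cross balanced ovoD males to balanced females of two independent grh alleles and of an FRT control with wild-type grh, with no heat shock. Among about 100 adults per cross, roughly a third should lack the balancer if the combination lives. Losing that class with both alleles while keeping it in the control shows the incompatibility.

Then the work goes in this order:

1. I'll induce FLP recombination in FRT42D grh/FRT42D GFP females, choosing a GFP that is expressed maternally.
2. I'll mate them to the heterozygous grh males, which must carry no GFP. Half the clone-derived embryos will then lack zygotic function too.
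3. I'll pick out GFP-negative embryos before fixing. Heterozygous germlines put GFP into their eggs, so the dark ones come from mutant clones.
4. I'll combine probes in one hybridization, because usable embryos will be scarce.

I mustn't call an embryo a zygotic null because it lacks lacZ stripes. Half should inherit the balancer, but very few seem to stain without maternal grh. I'll stain stage-matched dark and fluorescent siblings side by side, and record zygotic genotype as unknown unless about half of each group is striped.

Fortunately, the decision only requires knowing whether the stripe weakens in clone-derived embryos as a group. Unless my cross yields living grh/ovoD females, I'll build the GFP stock and base the recommendation on sorted embryos.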